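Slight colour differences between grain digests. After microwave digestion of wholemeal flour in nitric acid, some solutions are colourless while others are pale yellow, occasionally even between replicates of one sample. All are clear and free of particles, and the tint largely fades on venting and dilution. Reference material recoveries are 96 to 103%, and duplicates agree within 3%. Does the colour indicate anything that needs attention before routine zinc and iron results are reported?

No, the colour needs no attention, and you can report the results. A pale yellow tint that fades on venting and dilution is dissolved nitrogen dioxide and related nitrogen oxides, formed as nitric acid oxidises the flour. The amount left in solution varies with small differences in sample mass, vessel temperature, sealing and time since opening, so replicates often look different. Any faint colour that remains is usually a trace of nitrated organic matter, which is harmless at this level.

Your quality checks are the better guide. Clear, particle-free solutions, recoveries of 96 to 103% and duplicates within 3% show that the digestion is working well. Provided the procedural blanks are low as usual, there is no reason to repeat anything.

If you would like more uniform solutions, let the vessels cool fully and leave them open in the fume hood for 15 to 20 minutes before making up to volume. Including about 1 mL of trace analysis grade hydrogen peroxide in the digestion also reduces the colour, but I wouldn't alter a validated method just for appearance.

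I would only redigest a sample that stayed deep yellow or brown after dilution, was cloudy, or had lost liquid in the microwave. In that case, check the vessel seal and temperature record, and repeat with a smaller portion of flour.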